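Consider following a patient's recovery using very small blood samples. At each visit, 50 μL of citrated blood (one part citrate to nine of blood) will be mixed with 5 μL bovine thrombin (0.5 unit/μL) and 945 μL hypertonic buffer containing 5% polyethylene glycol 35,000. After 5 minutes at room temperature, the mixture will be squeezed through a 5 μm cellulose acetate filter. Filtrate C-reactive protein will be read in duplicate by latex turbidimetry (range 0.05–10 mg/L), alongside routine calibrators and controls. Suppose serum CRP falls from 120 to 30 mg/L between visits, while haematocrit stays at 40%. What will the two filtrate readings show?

The starting point is the amount of plasma sampled. Each 50 μL of citrated blood contains 45 μL of blood, of which 27 μL is plasma at 40% haematocrit. The mixture totals 1,000 μL, or about 982 μL of liquid once the cells are excluded. Plasma is therefore diluted about 36-fold, and osmotic shrinkage of the cells changes this by less than 1%.

One possible loss is that CRP precipitates with the polymer or stays with the clot and filter. Polyethylene glycol at about 4.7% can bring down fibrinogen, lipoproteins and immune complexes, but CRP is a soluble protein of about 115 kDa, present here at only a few milligrams per litre. Its calcium-dependent binding to lipoproteins and damaged membranes is discouraged by citrate and dilution. Cellulose acetate binds little protein, the pores are hundreds of times wider than CRP, and other plasma proteins, at roughly 2 g/L, compete for adsorption sites. Substantial loss is therefore unlikely, and a constant fractional loss would preserve the ratio between visits.

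Another concern is that polymer and salt alter latex agglutination, which routine calibrators would not reveal. However, such assays typically dilute the sample tens of times into reagent, leaving roughly 0.1–0.2% added polymer and little extra salt. A modest bias is possible, but it would be similar at both visits and far too small to conceal a fourfold change.

The filtrates should read about 3.3 mg/L and 0.82 mg/L. Both lie comfortably within the assay range and faithfully show the 75% fall. Multiplying by about 36, rather than the nominal 20-fold dilution of citrated blood, recovers the serum values of 120 and 30 mg/L.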